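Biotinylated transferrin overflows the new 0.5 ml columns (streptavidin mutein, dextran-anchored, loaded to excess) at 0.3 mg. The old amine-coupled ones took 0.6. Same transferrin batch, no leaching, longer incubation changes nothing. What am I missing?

Most likely, the dextran holds much less mutein, even when saturated. Capacity is ligand density multiplied by targets bound per ligand. Anchoring makes each tetramer more efficient, but the binding domains and linkers probably take up more bead surface, so denser amine coupling can still bind twice as much per ml. Extra fusion or time won't fix that.

Density varies with the support, so check by boiling a known volume of beads and running the extract against standards. Work in nmol of tetramer, using the whole fusion's mass. Your 0.3 mg is about 4 nmol of transferrin, which needs only 2 to 4 nmol of tetramer per column. Also compare old and new resin with a small probe such as biotin-4-fluorescein, measuring its depletion from the supernatant.

- Roughly that much mutein means the resin is working but sparse, so you need more bed or a higher-capacity support.
- Much more mutein and good probe binding point to crowding or exclusion. Prepare 50 µl portions at 10, 25 and 50% of the saturating dose, mixing in batch so they load evenly. If transferrin capacity doesn't rise, use a more porous support, particularly if yours is a tight Sephadex grade.
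- Much more mutein but poor probe binding suggests occupied or inactive sites. If you loaded from lysate, suspect biotin from the culture. Wash extensively or regenerate if the mutein binds reversibly, and otherwise express it with less biotin available.

Meanwhile, load about 0.24 mg per column (80% of capacity), or use a 1 ml bed to restore your 0.6 mg capacity. If you're limited to 0.5 ml, return to amine coupling.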